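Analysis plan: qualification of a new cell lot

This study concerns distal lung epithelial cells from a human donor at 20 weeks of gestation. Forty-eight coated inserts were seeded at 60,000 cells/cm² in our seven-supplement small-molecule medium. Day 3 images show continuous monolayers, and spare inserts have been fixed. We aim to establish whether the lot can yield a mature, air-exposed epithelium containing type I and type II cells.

The primary arm will remain submerged through day 14 and then spend seven days in air. Type II cells build up after confluence, more effectively under medium, so judging the lot on inserts lifted at day 3 could wrongly fail it. Comparison arms will be lifted on day 3 or never lifted. All three will be harvested on day 21 to hold age constant.

The primary outcome will be 100 × HTII-280+ cells / total nuclei, calculated per insert. We will also report cells per area to detect percentages inflated by loss of other cells. HTI-56 will identify type I cells. SP-B and pro-SP-C will not define identity, because they label nearly all cells during expansion.

Maturation will be assessed separately by junction imaging and homogenate phosphatidylcholine. Any claim of secretion will require apical washes.

Because the timing has limited support, additional submerged inserts will be counted on days 3, 7, 14, and 21. The day on which the percentage levels off will become this lot's routine lift day.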